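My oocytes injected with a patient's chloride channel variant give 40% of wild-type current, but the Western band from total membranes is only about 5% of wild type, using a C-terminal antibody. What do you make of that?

I'd suspect the blot is under-reporting before believing that each channel carries eight times more current. Check where the variant sits: a substitution in the epitope can weaken binding, and a truncation or frameshift can remove it. The cleanest test is an N-terminal antibody, or the same tag on both constructs.

Next comes nonlinearity. Wild-type current can plateau at high cRNA doses or be underestimated through series resistance, flattering the variant. Inject a range, say 0.5 to 10 ng, and blot the variant against wild type diluted to 50, 25, 10 and 5%. Use the same oocyte batch and day for both measurements. In case the variant aggregates more readily, split fresh samples between room temperature and 37°C for 45 minutes in sample buffer, since even 37°C can be too warm for very hydrophobic proteins. Check the top of the gel for aggregates.

Also make sure the current belongs to your channel, since endogenous chloride currents and leak could supply much of a small signal. Compare its kinetics and rectification with wild type and water-injected controls.

If the gap survives, it could be real. Total membranes include a large intracellular pool, so surface levels may differ much less, or the variant may have a higher open probability. Surface biotinylation or an extracellular HA tag will separate these: surface expression near 40% explains the current, whereas 5% justifies single-channel recording or noise analysis. Confirm in mammalian cells at 37°C, because cool oocytes can rescue folding mutants.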